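A sleep researcher would naturally assume that two drugs with equal readings in a pressure-sensing cage give equal sleep. However, the cage relies on stillness and regular breathing. It particularly overstates sleep under a sedating antihistamine, probably because the animals lie quietly awake.

Similarly, learning experiments often treat picking the less valuable option as exploring. Once the rewards are swapped, people who cling to their former choice earn high exploration scores. Each measure credits an unrelated tendency to the property of interest.

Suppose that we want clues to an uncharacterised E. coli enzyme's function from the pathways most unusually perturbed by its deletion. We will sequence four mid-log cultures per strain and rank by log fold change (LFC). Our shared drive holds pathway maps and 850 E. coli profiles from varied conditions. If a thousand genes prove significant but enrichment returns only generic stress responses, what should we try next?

Ask whether the winners were predisposed to win, because a built-in advantage survives any amount of replication. Just as stillness or habit can lift those other scores, a gene's general variability, called transcriptional plasticity (TP), lifts its fold change. Stress pathways benefit, while a tightly regulated pathway close to the enzyme's function may be buried. Unlike sleep, this needs no second instrument, since TP can be estimated from existing data and regressed out.

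1. Filter and normalise the 850 profiles, and calculate each gene's mean and standard deviation of log2(RPKM + 1).
2. Fit standard deviation against mean by LOESS (span 0.7). TP is the residual plus the average fitted value.
3. For genes with adjusted P < 0.05, fit log10|LFC| against log10(TP) in each direction (span 0.5).
4. Rank by sign(LFC) × (10^e + 10^m), using residual e and that direction's mean fit m. Absolute scores should now be uncorrelated with TP.
5. Repeat enrichment, report both rankings, and confirm gained pathways experimentally.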